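See one bright RNA spot in a nucleus, and you may announce that you've found the active gene. With H19 in fetal muscle, you would often be wrong. Stain the DNA as well, and both gene copies may lie well away from the spot, possibly because the RNA has wandered.

Or watch a cell loaded with mitochondrial dye stay bright under prolonged illumination. An excellent dye, you think. But injured mitochondria can spill it into another membrane system, the endoplasmic reticulum, where it goes on shining. In both cases the signal is real, but it has parted company with the thing we care about.

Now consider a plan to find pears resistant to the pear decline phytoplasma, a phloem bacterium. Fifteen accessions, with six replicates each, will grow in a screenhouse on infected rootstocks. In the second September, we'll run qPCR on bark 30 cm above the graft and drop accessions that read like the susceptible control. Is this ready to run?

Notice that we're judging one partner by a molecule that the other could supply. Give a stable molecule time and a route, and its location stops telling you its origin. The rootstock infection corresponds to our gene or mitochondrion, phytoplasma DNA to the RNA or dye, and the bark to wherever those end up. The error would run towards susceptibility, and we'd lose good pears.

For pear, this is a suspicion. But citrus scions on rootstocks with greening can have positive stems even at the tip, occasionally matching susceptible controls, while their leaves stay negative and their budwood transmits nothing. Imported bacteria, perhaps dead, are probably responsible.

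So change the rule before starting: nothing gets dropped on stem Ct alone. Test midribs separately over two seasons. Graft apical budwood onto healthy susceptible pears and follow their leaves. Last, cut back and test the regrowth. Citrus workers leave 5 cm above the union and wait 30 days, but let your susceptible controls establish the timing for pear. If the bark is misleading you, all three tests should stay negative while the controls turn positive. Drop an accession for reproducible leaf infection or control-like transmission.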